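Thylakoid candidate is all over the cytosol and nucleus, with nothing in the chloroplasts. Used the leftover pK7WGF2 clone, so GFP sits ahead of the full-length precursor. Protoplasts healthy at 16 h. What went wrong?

The GFP position is almost certainly the problem. pK7WGF2 puts GFP in front of the transit peptide, which needs to be at the N terminus for efficient chloroplast import. The fusion therefore stays in the cytosol, and the nuclear signal is probably either a fusion small enough to diffuse in or cleaved GFP. This result says nothing against your protein being in the thylakoids.

Recombine into pK7FWG2, which puts GFP at the C terminus. First check that the entry clone has its own start codon, has no stop codon and is in frame with the tag. Clones made for N-terminal fusions often retain the stop, in which case you'll need to reamplify without it. Sequence the junction, then transfect alongside a known chloroplast GFP control and image moderately expressing cells at 16 to 24 hours. A thylakoid protein should follow the chlorophyll pattern, but darkness can leave it in the stroma after import. That may not apply to yours, so incubate half the cells under growth lights and compare.

If the new fusion is still cytosolic, run an anti-GFP blot. A band near 27 kDa alone points to free GFP, while a precursor-sized band suggests failed import, so check that the gene model includes the whole transit peptide. Should the C terminus prove intolerant of a tag, insert GFP just after the transit peptide cleavage site, or after the second targeting signal if it is a lumenal protein.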